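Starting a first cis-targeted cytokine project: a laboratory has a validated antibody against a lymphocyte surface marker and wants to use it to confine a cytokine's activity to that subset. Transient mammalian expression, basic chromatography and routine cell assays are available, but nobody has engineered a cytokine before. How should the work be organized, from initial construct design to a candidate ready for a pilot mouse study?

Build a small panel of weakened cytokines directly as antibody fusions, and choose by potency on target versus bystander cells. The aim is a cytokine that binds cells too weakly to act until the antibody concentrates it there. Allow roughly four to six months.

- Check the biology first. Confirm that the subset carries the marker and responds to the cytokine, and that both components work in mice. Otherwise, plan for a surrogate or knock-in strain now.

- Choose six to ten variants, preferably published ones, spanning about 10- to 1,000-fold attenuation. Weaken binding to the chain that first captures the cytokine, since the antibody can replace that step (for IL-12, start with the p40 interface). Remove unwanted sinks too, such as CD25 binding for IL-2 aimed at CD8 cells.

- Start with one format. A good default is a knob-into-hole IgG with a LALA-PG silenced Fc and one cytokine on the knob C terminus, joined by a 15-residue glycine-serine linker. Include wild-type fusion and antibody-only controls.

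- Express at 30 to 50 mL and purify by protein A and SEC, adding ion exchange if homodimers persist. Aggregates and free cytokine can both obscure selectivity.

- Compare binding with the wild-type fusion by anti-Fc flow on marker-negative cells carrying the complete cytokine receptor. Favor variants that bind poorly but still signal at high concentrations. One that still binds cells is already tethered and may gain little from targeting, even with low potency or weak binding to an isolated chain. This may vary by cytokine, so let the next assay decide.

- Titrate from about 0.1 pM to 1 µM on mixed primary cells, reading the relevant phospho-STAT at 15 to 30 minutes. Gate with an antibody that doesn't compete with yours. Aim for about 100-fold selectivity with a near-full response, lost when excess parent antibody is added.

- Confirm the best two or three against matched irrelevant-antibody fusions in a multiday functional assay. Then make 5 to 10 mg, over 95% monomer and below 1 EU/mg endotoxin, checking intact mass and serum stability.

If bystanders respond, attenuate further. If targets barely respond and the cytokine still binds cells normally, move the mutations to the capture interface. If it has lost cell binding, try a milder variant, then a different linker or fusion position.

For the pilot, give three to five mice per group single doses of around 0.1, 0.5 and 2 mg/kg, alongside vehicle and untargeted controls. Follow weight and serum levels, and count target and bystander cells around days 3 to 7.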